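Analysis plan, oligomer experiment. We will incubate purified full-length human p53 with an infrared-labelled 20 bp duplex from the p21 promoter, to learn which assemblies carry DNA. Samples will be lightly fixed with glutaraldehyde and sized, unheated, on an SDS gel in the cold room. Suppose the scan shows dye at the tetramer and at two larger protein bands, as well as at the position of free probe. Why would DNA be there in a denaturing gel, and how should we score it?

That pattern is expected and will be scored as retained DNA. A short bound duplex travels with mildly fixed p53 through cold SDS-PAGE, at one, two and three tetramers, even though glutaraldehyde reacts poorly with duplex DNA. Dismissing it as background would discard our answer.

What holds the duplex is unsettled. It may be attached or trapped during fixation, or it may bind reversibly to cross-linked protein that stays sufficiently folded. Our gel will not distinguish these possibilities.

Each 50 µl reaction will receive 5 µl fresh 0.25% glutaraldehyde for 20 minutes at 25°C. As precautions, samples will remain unheated and spend equal time in SDS. We will run a 4–12% MOPS SDS gel at 4°C and 150 V for about 3.5 hours, scan the dye, and then stain for protein.

Fixed p53 forms higher bands without DNA, so a stained band alone will not count as binding. We will report each assembly's apparent size from the stain and its retained DNA from the scan.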